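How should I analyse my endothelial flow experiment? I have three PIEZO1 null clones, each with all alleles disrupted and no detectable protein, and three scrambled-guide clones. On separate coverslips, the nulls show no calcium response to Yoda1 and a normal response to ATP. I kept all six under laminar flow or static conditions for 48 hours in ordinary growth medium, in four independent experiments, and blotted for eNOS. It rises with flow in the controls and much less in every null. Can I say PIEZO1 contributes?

Best answer: Yes, provided the usual comparison supports it.

Extra care is needed when cells sit in Yoda1 for days and someone infers channel dependence from a lost calcium response. Those slow effects often disappear with PIEZO1, but they can persist, possibly because the compound acts elsewhere. Each endpoint then needs its own test, and a residual needs validated null clones before anyone calls it off-target.

Your cells spent their 48 hours in ordinary medium. Yoda1 touched only the separate coverslips, so it cannot have affected the blots. You also measured eNOS directly in validated nulls. Proceed with the standard analysis.

1. Quantify the bands within the linear range of detection and normalise them to total protein.
2. Compare static eNOS between genotypes, so that you know whether a shifted baseline affects the fold changes.
3. Calculate log(flow/static) for each clone in each experiment, using its time-matched static sample.
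4. Fit the log-transformed eNOS values with genotype, flow and their interaction. Match by experiment and allow clones to vary in both baseline and flow response. Repeat lanes do not count as independent replicates.
5. Report the interaction with its confidence interval, since this measures how much the flow response differs between genotypes. Finding significance in the controls and none in the nulls would not establish that difference.
6. Plot every clone so that readers can see whether they agree.

If the interaction supports a smaller response, write that PIEZO1 contributes to flow-induced eNOS expression in these cells. Any remaining rise is a flow response that does not require PIEZO1, which is unsurprising because endothelial cells have several ways to sense shear.

Reports of downstream PIEZO1 dependence vary between labs, so check again before extending the claim to another marker, cell type or stimulus.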